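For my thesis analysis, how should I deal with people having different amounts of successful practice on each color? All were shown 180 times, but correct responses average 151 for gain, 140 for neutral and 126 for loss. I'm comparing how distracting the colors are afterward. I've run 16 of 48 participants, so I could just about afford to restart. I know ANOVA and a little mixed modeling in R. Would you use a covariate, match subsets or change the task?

I'd change the task and treat these 16 as a pilot, since less practice could itself weaken loss capture. Always present the color with the fewest correct responses so far, breaking ties randomly. Counts then differ by at most one, though loss appears roughly 20% more often. A bigger redesign makes the colors distractors that signal outcomes, so they are never practiced as targets.

If restarting is too tight, keep the unadjusted comparison as primary. Exposure was equal, and accuracy is partly an effect of your incentives, so adjusting or matching could remove real signal.

- Fit `rt ~ color + (1 + color | subject)`, with color coded as gain, loss or neutral.
- As a sensitivity check, add each person's correct count per color, centered on their own mean.
- Interpret the ordering. Practice alone predicts gain above neutral above loss, so loss distracting more than neutral would argue against it, while a gain advantage stays somewhat ambiguous.

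Either way, if misses avoid losses, ask people why they won or lost. Loss capture mainly in those mentioning color suggests deliberate withholding.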